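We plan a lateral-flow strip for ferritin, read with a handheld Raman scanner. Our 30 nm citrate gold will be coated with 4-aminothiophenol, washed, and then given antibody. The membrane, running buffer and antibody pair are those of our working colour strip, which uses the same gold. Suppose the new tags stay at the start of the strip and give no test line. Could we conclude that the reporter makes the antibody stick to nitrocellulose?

Best answer: Most people would question the membrane's pore size, but your colour strip shows that this gold can pass through it.

The new element is a surface exchange performed while the particles have only their charge to protect them. Take away enough of that charge and they join into clumps, which can masquerade as a failure at any later step.

Your reporter displaces citrate, and clumped gold would lodge at the strip's entrance. You therefore couldn't blame antibody stickiness, and might waste weeks on blocking agents.

With 60 nm gold and about 4 µM thiol, the amino reporter precipitates the colloid outright. Polar as they are, amino, hydroxy and methoxy all destabilize it, because what predicts retained negative charge is electron withdrawal, expressed by the Hammett constant σp. The boundary may move at 30 nm, so test that suspicion before adding antibody.

List strongly positive candidates first, such as nitro (0.78) and cyano (0.66), then take one whose band your scanner covers. Spin and resuspend that tag, the amino tag and uncoated gold side by side. Violet colour, black sediment or lost absorbance would place the failure at coating. Conjugate only a batch that stays red and matches the uncoated control.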